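On day seven, a culture of mouse granulocyte-monocyte progenitors holds few dendritic cells, although another marrow progenitor is already at peak output. Its own peak follows the second week, probably because intermediate stages take time.

Stimulated horse neutrophils produce a burst of oxidants peaking near 55 minutes, unexplainedly later than reported in several other mammals. A half-hour recording makes them look weak. Both systems are undervalued on a faster relative's timetable.

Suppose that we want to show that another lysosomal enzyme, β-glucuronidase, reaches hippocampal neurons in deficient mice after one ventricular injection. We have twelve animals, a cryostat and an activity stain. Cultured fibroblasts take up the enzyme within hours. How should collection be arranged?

Our only guide to timing is a fast case, and following it could make delay resemble failure. Fibroblasts are the early progenitor or the quick species here, and neurons judged by them might be wrongly declared unreachable.

Injected β-galactosidase behaves this way: it stains fibroblasts within three hours, yet appears mainly around brain vessels at 24 hours and in hippocampal neurons only by 48. Another enzyme may differ, so run a pilot. Collect three mice each at 48, 72 and 96 hours, leaving three untreated. Score neurons and vessels separately, adopt a time with clear neuronal staining, and extend the series if only vessels stain.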